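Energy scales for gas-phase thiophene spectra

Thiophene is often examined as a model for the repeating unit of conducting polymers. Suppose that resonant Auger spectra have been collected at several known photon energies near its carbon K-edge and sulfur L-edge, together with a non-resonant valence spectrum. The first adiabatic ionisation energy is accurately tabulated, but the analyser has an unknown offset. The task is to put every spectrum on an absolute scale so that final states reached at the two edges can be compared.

The decisive choice is the reference band, which should be the one whose vibrational envelope changes least on resonance. The tabulated first origin is tempting, but nuclear motion in the core-excited state redistributes vibrational intensity, and exciting equivalent carbon atoms can activate new modes by breaking symmetry. The origin may become unidentifiable even at high resolution. Aligning leading edges or fitting with the direct spectrum's spacings is then unreliable, since both edge and progressions have changed. Taking an excited level for the origin makes kinetic energies too high, by one to a few tenths of an eV for typical spacings.

1. Calibrate the non-resonant spectrum. The adiabatic origin is suitable for this.
2. At every photon energy, overlay each isolated participator (one-hole) band on its direct counterpart. Match the resolution and compare shapes, allowing height and offset to vary.
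3. Select the least altered band that retains a recognisable peak. Confirm that it stays measurable, because a band weakens when its orbital has little density on the excited atom.
4. Read the binding energy of that same peak, BE_ref, from the direct spectrum. Use an adiabatic value only if the origin and the peak coincide.
5. Measure the peak position, KE_ref, in each resonant spectrum. Add Δ = (hν − BE_ref) − KE_ref to its entire kinetic energy axis.
6. Plot Δ against photon energy for fixed analyser settings. A trend resembling the absorption profile suggests a moving reference. Also check that distorted bands show nothing below their adiabatic binding energies beyond broadening and hot bands.
7. Include the precision of BE_ref and residual shape changes in the uncertainty.

Support for this procedure is qualitative and narrow, so make the comparison separately at each edge. An origin that stays clearly identifiable remains valid. If no band is stable, use a calibrant gas or off-resonance spectra taken with identical analyser settings.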